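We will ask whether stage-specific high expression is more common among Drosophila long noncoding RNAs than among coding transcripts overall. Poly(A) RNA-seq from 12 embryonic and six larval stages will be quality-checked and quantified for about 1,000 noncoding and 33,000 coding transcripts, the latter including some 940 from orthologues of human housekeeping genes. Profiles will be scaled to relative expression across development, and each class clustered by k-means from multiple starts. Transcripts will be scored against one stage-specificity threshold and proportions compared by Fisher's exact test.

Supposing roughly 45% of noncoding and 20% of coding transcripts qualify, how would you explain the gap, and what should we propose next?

My first thought is that housekeeping genes could pull the coding proportion down. But 940 of 33,000 is under 3%. Even if none qualified, removing them would only move 6,600 qualifying transcripts from 20% to about 20.6%. They also belong in a comparison with coding transcripts overall, so I can dismiss that explanation.

I take abundance more seriously. Relative scaling works best on well-measured mRNAs, and it discards information about how many reads support a peak. Long noncoding RNAs are generally scarcer, so chance peaks could carry some over the threshold. To explain the whole gap, though, noise would have to convert nearly a third of the noncoding transcripts that would otherwise fail. That requires a large share to have only a handful of reads per stage. At ordinary bulk sequencing depths I would expect some inflation, but probably not 25 points, especially as the coding set includes weak isoforms too. The actual counts will show how much room there is for this.

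I also wonder what a peak means in whole animals. A transcript confined to one tissue will rise as that tissue develops, so late larval peaks could reflect growing testes or imaginal discs. That would affect the mechanism I propose, while leaving the observed stage restriction intact.

I would read the roughly 2.25-fold enrichment as showing that these polyadenylated noncoding RNAs are more often developmentally restricted than coding transcripts overall. The likeliest explanation is that many are transcribed in particular cell types during brief regulatory programmes, which does not by itself show that the RNAs have functions. I would next compare them with abundance-matched coding transcripts, confirm well-supported peaks by RT-qPCR and in situ hybridisation, and perturb selected candidates in ways that separate the RNA's role from that of its DNA locus.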